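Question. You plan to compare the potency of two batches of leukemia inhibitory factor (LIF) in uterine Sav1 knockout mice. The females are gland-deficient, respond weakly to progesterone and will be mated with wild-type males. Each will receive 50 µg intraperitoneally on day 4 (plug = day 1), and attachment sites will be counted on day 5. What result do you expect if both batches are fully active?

Model answer. The assay takes its timing from normal animals but uses compromised ones. Whenever a system needs extra time, an early test understates what it can eventually do. Tobacco relatives engineered to make the bioplastic PHB can look unproductive when harvested on a fluorescent reporter's schedule, probably because polymer builds up much more slowly.

Here the uterus is still being primed by progesterone when the LIF arrives. I expect few or no sites with either batch, so good protein could be discarded.

Receptivity in this line is postponed by roughly a day, and LIF on day 5 restores attachment. I would inject at 09:00 that day and count on day 6, with vehicle-treated mutants to reveal unaided implantation. I would not grade batches by decidualization, which can stay defective after late rescue. To test whether that defect reflects short priming, I would induce diapause by day 4 ovariectomy, give 2 mg progesterone daily from day 5, and trigger implantation on day 9 with 25 ng estradiol plus LIF.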